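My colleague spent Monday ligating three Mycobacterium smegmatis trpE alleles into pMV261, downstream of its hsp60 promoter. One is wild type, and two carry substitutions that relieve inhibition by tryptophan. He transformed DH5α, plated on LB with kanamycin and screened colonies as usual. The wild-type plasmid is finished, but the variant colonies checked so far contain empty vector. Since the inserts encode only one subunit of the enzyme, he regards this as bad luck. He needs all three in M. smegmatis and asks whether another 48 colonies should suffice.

My review is that further picking is unlikely to help. The finished wild-type plasmid shows that his reagents work and points toward selection against the variants. E. coli recognizes hsp60, and deregulated TrpE may upset its chorismate metabolism even on LB and without the mycobacterial partner subunit. This explanation is untested, and the remedy rests on limited experience in BCG.

He should prepare electrocompetent M. smegmatis and transform it directly with fresh variant ligations made with dephosphorylated vector. The DNA should be desalted into water and pulsed in a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω. All the recovered cells should go onto 25 µg/mL kanamycin for three to five days.

A vector-only plate will indicate how many colonies need junction PCR. He should confirm positives by digesting and sequencing amplicons of the promoter and entire gene, keeping these plasmids out of E. coli throughout. Any variant that does eventually turn up in DH5α needs complete sequencing, because it may have survived by acquiring an inactivating change.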